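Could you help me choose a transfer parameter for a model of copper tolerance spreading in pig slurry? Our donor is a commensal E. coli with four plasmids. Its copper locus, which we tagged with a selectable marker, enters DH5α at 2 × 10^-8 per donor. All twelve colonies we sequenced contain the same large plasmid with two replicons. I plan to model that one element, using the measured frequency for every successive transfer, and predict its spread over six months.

That frequency may combine a rare fusion with efficient conjugation, so you could badly underestimate onward spread. DH5α may also hide other products. Findings on recipient effects are mixed, so check yours before modeling.

Mate four donor cultures in parallel with counterselectable DH5α, HB101 and a non-K-12 strain, typing 20–30 colonies per recipient separately. Transform each product into one plasmid-free host, then re-mate into a common recipient and its original one. If transfer jumps, model formation and onward transfer separately for each product. Don't treat laboratory proportions as slurry rates.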